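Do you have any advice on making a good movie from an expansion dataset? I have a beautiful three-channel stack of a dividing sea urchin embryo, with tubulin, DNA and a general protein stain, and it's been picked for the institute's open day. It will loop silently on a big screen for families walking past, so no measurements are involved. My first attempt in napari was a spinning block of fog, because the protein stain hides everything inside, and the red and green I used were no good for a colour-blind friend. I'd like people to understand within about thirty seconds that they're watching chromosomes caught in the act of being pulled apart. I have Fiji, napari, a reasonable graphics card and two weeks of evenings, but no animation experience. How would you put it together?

I'd make a slow reveal that starts with the whole embryo and ends on the chromosomes. Use the protein stain as a faint grey opening shot, then fade it away to show cyan tubulin and orange DNA on black, a pairing that suits most colour-blind viewers.

Spend five seconds on "A sea urchin embryo, frozen as it divides". Take seven to fade the fog and zoom towards one side-on spindle, captioned "These fibres pull". Give ten to gentle rocking with "Chromosomes, carrying its DNA, are pulled apart", then five to "One set for each new cell". Use the last three to return to the opening view for a seamless loop.

In Fiji, downsample a copy to about 1,000 pixels across and convert it to 8-bit. Load it into napari with the correct voxel spacing and additive blending, cropping away anything that hides the spindle. The napari-animation plugin lets you save views and opacities as keyframes and fills in the movement. If 3D stays murky, show the protein stain as a single slice.

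Export a 1080p MP4 at 30 frames per second, then add large captions in a free editor such as Shotcut. Keep colour-matched labels visible for people arriving halfway through. Finish a rough version in week one, and try it on the actual screen with your friend and a child.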